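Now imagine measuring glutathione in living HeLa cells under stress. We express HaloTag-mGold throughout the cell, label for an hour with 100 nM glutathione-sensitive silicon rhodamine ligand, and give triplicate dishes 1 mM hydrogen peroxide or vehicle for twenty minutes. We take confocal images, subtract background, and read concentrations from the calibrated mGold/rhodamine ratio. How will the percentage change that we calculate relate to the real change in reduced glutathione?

Our calculated percentage change should closely follow the real fall in reduced glutathione, within the sensor's calibrated range. As peroxide converts glutathione to its disulfide, less is available to quench the rhodamine, so the dye brightens and the mGold/rhodamine ratio falls.

We would overstate that fall if peroxide also dimmed mGold. However, its chromophore is buried in a protein barrel and lacks the engineered disulfide switch of redox-sensing fluorescent proteins. Cellular peroxidases and catalase also hold internal peroxide well below the 1 mM we add, so twenty minutes should cause negligible damage. Stress can acidify the cytosol by a few tenths of a pH unit, but with a pKa of roughly 6, mGold would lose only a few percent, which is small beside the substantial glutathione oxidation expected at this dose.

Expression differences cancel in the ratio, and little new, unlabelled sensor appears in so short a treatment. We can report the percentage decrease against vehicle as a good estimate of the reduced glutathione lost.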